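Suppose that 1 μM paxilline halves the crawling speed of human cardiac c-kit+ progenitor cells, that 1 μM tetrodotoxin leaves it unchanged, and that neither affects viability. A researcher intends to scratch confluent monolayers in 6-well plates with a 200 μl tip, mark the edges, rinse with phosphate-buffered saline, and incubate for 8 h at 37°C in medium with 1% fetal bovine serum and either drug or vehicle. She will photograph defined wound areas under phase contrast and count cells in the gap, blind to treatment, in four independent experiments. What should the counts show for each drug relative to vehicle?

The counts will track crawling speed provided the gap stays open and cells enter it mainly by moving. A 200 μl tip leaves a wound roughly 500 to 900 μm wide. At a plausible 10 to 25 μm per hour, each vehicle edge advances about 80 to 200 μm in 8 h, against 40 to 100 μm with paxilline. Closing the gap would take roughly 30 to 55 μm per hour from each side, so controls are unlikely to run out of space and let the treated cells catch up. They should still advance far enough to give tens of countable cells per field.

Cell division could add to the counts, and paxilline might affect that too. However, with a doubling time of roughly 30 to 48 h, numbers would rise only about 12 to 20% in 8 h, and probably less in 1% serum. That could shift the ratio slightly, but could neither create nor conceal a twofold difference.

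You might also wonder whether enough drug remains available, since paxilline is lipophilic. A 2 ml well holds about 2 nmol, vastly more than the channels could bind, and the low serum limits protein binding. Because paxilline typically blocks BK channels at tens of nanomolar or so, most of the dose would have to disappear to lose the effect. Both drugs act within minutes, a negligible part of the incubation.

She should therefore count roughly half as many cells in the gap with paxilline as with vehicle, and about the same number with tetrodotoxin as with vehicle. The paxilline ratio need not be exactly 50%, because spreading at the edges and occasional divisions also contribute, but the assay as planned should show the reduction clearly.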